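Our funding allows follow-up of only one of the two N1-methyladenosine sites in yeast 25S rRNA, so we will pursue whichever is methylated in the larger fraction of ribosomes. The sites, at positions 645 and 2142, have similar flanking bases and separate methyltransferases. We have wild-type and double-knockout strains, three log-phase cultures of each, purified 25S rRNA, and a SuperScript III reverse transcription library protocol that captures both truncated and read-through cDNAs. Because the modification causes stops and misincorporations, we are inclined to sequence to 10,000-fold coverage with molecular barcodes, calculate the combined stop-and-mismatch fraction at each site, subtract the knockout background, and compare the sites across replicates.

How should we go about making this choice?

What we want is the fraction of molecules methylated, whereas the library reports the fraction that leave a visible mark. Before reverse transcription, heat and alkali can rearrange N1-methyladenosine into N6-methyladenosine, which reads as ordinary adenosine. Both sites share a tube, however, so modest losses should be similar and are unlikely to reverse their order.

When SuperScript III reaches a methylated base, it can stop, insert a wrong nucleotide, or insert the correct one and continue. That last outcome looks unmethylated. Similar flanking bases help make the proportions comparable, but more distant sequence and folding can still shift them. The truncated and read-through cDNAs must then survive ligation and cleanup, with different ends and lengths at each site. Capturing both kinds does not mean recovering them equally.

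Our signal is therefore occupancy scaled by an unknown, site-specific efficiency. A site that is 95% methylated and detected at 75% efficiency reads as 71%, while one that is 80% methylated and detected at 95% reads as 76%, so we would choose wrongly. Since rRNA sites are often heavily modified, a small true gap is quite plausible.

Would our controls expose this? With 10,000 independent molecules, sampling error is at most half a percentage point, so depth is ample, but replicates repeat the same bias. Barcodes remove amplification duplicates without restoring lost cDNAs. The knockout shows what zero methylation looks like, but says nothing about the signal from full methylation.

We are confident that uncalibrated sequencing risks misranking the sites, so we should choose by direct measurement. From each culture, we would isolate a fragment around each site by oligonucleotide protection and nuclease digestion, then quantify N1-methyladenosine per fragment by nucleoside mass spectrometry with isotope-labeled standards, using the knockouts as blanks. We should confirm fragment purity, since stray RNA would dilute the estimate. The higher site gets the funding, and if they tie within replicate error, biological interest should decide.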